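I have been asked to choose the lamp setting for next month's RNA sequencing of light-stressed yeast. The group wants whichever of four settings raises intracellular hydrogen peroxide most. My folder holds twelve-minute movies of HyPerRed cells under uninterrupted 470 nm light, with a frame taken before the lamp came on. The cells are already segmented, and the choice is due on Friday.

My ranking will only be as good as my peroxide estimate. If I pick the brightest final frame, I could select the weakest stress. Blue light bleaches HyPerRed cumulatively, while oxidation can at most roughly double its brightness. At sunlight-like intensities, I should expect about two flat minutes and then a fall, steepest at the highest setting, even as peroxide builds. Evidence for that timing is limited, so I will check the movies.

What I am missing is the peroxide-insensitive C199S variant, recorded identically at all four settings. Fitting a decay to the existing traces would remove signal too.

For both probes, I will divide each cell's median fluorescence by its pre-light value to get f. Then I will calculate R(t) = f_sensor(t)/mean[f_C199S(t)], matching setting and time. Assuming equal bleaching, peroxide appears as slower fading, which puts R above 1.

I will rank settings by mean R with its uncertainty, after confirming that added peroxide brightens only the active probe. The control recordings have to come before my recommendation.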